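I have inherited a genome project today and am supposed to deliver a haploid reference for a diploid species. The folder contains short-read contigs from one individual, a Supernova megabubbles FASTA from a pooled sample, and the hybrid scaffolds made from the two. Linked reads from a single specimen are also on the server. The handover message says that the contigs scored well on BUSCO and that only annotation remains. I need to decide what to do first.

The guide being a pooled megabubbles export is what catches my eye. It contains both haplotypes, which scaffolding can carry over regardless of contig quality. I expect false duplication in many or most complete BUSCOs, though I must score the hybrid to know. I'll assemble the single specimen and take one pseudohap2 file. Even that may retain haplotigs, so I'll check duplicated BUSCOs, half-depth coverage, and length against the specimen's k-mer estimate. If allelic copies remain, I'll run Purge Haplotigs and reassess. Rescaffolding and annotation can follow once it passes.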